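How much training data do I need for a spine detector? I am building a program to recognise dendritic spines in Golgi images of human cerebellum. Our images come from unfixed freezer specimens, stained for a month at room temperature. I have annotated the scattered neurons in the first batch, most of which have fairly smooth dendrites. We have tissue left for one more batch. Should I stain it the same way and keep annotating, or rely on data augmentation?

Your images record what was left of each neuron when the stain reached it. Unfixed brain breaks itself down after thawing, and a month at room temperature gives it ample opportunity. Those scattered, smooth cells may well be products of decay. Augmentation cannot restore missing spines, and your detector would learn from damaged examples.

Make the next batch in ice water, where you can expect several times as many neurons and much better spine detail.

Chill your Golgi-Cox mixture (1% mercuric chloride, 1% potassium dichromate and 1% potassium chromate) beforehand. Cut 3 mm pieces as soon as the tissue softens enough, and submerge them immediately. Keep the closed jars on ice, away from light, for 30 days, exchanging cold solution on days 1, 8, 15, 22 and 28. Cryosection after three days in 30% sucrose.

Because this advice rests on few specimens, compare spines per 100 µm between batches within one donor, region and depth. Exclude stained vessels from your annotations, and expect distal dendrites to be underrepresented. Then use a learning curve to decide how much annotation is enough.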